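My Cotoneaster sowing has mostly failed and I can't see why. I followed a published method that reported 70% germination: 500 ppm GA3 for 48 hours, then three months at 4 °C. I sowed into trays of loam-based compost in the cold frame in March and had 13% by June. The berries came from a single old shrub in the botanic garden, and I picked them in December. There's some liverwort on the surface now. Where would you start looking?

I'd look first at dormancy, because most of your seed is probably alive and waiting. Cotoneaster has a hard stone around a dormant embryo, and many species need months of warmth or an acid treatment before chilling works. GA3 does little through an intact stone, so check whether your method used the same species or scarified first. Check too whether the 70% was in dishes: with stony seed, GA3 can work there yet fail in compost, possibly because watering washes it away before enough gets in. The next suspect is empty or dead seed, which is common in the genus and could easily dominate a collection from one shrub. Third is rot in wet compost, which the liverwort hints at, though it also grows on almost any tray left for months.

A cut test will separate these in an hour. Wash 30 to 50 ungerminated stones out of the compost and open them with secateurs or a vice. Firm, white embryos point to dormancy, empty or shrivelled contents to poor seed, and brown mush to death before or after sowing. If you have unsown stones, cut those for comparison. Soaking doubtful embryos in 1% tetrazolium for about a day at 30 °C will stain the living ones red.

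If they're sound, keep the trays. Peel off the liverwort, top with grit, protect from mice and leave them shaded and just moist through summer and winter. That supplies the warm and cold sequence naturally, and a flush in the second spring is common. If they're mostly empty, recalculate germination on filled seed, as 13% may be respectable, and collect more heavily, from several shrubs if possible. If they've rotted, move the remainder into fresh compost with a third to a half grit.

For the next batch, pick as the berries ripen and remove all the pulp, which can inhibit germination. Give three to four months in moist sand at 20 to 25 °C, then three to four at 4 °C, sowing as radicals appear. If time is short, replace the warm spell with concentrated sulphuric acid on dry stones, trying 30, 60 and 120 minutes on small batches. Use a fume hood and full protection, and rinse thoroughly before chilling. To see whether GA3 helps after acid, give half of each batch your soak between rinsing and chilling, and judge by emergence in normally watered trays.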